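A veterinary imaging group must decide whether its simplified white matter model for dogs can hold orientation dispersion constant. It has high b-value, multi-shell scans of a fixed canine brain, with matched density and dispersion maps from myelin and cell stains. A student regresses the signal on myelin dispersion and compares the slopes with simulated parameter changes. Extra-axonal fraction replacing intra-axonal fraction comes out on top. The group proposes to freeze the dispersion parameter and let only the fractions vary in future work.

**Question 1. Does the student's result justify freezing dispersion?**

It does not. Dispersed white matter commonly contains less myelin, so the slope may blend geometry with density. Both weaken anisotropy, and a small density-driven shift in spherical mean is enough to select the fraction swap. The simplified model could then report ordinary fanning as axon loss.

**Question 2. What should be calculated before deciding?**

Refit each shell's l=0 and l=2 terms on all the centred stain metrics simultaneously, including an intercept. Take Δy as myelin dispersion's coefficients times its 0.1th to 99.9th percentile range, with bootstrap covariance C. Using each simulated candidate's derivative mean μ and covariance Σ at baseline, integrate N(Δy; aμ, a²Σ + C) over amplitudes a of either sign, then normalise.

**Question 3. Which outcome would argue for leaving dispersion free?**

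It should stay free if it now wins, with nearly unchanged shell means and a small chi-squared distance. If nothing matches, the effect is unexplained. Evidence for such reversals is narrow, so the group should compare both fits in its own tissue.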